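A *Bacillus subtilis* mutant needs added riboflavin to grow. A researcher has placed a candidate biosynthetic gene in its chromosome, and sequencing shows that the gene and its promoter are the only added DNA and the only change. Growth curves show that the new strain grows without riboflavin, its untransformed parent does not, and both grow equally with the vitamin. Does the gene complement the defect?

A growth difference can come from anything that differs between two cultures. When the reference carries an empty plasmid, this includes harm from that plasmid, such as prophage-driven lysis, which an insert might relieve without supplying any function. Here neither strain contains vector DNA, and the reference is the untouched parent, so that contribution is zero. What remains is the effect of the inserted gene. Compare growth rates and yields across independent cultures as usual. An advantage that appears only when riboflavin is withheld supports complementation.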